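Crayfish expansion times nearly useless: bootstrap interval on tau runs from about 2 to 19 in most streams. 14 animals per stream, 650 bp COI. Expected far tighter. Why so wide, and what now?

That width is normal for one short mitochondrial gene. Tau rests on a handful of mutations in a single genealogy, and the 91 pairwise comparisons among 14 animals are far from independent.

Plot each stream's mismatch distribution and haplotype network, then see which case fits:

1. One broad hump suggests too little information, the likeliest cause. Pool streams with ΦST near zero and refit. Going to 25 or 30 animals helps modestly.
2. Two humps away from zero suggest mixed lineages or possibly successive expansions. A single expansion model fits only one hump, so tau can jump between them while the fit still passes. Check whether the bootstrap values form two clumps and whether both humps recur across streams and in a pooled plot. If so, report both without averaging. Analyse lineages separately only if they are clearly distinct.
3. A ragged plot with Fu's Fs near zero or positive suggests there may be no expansion to date, though Fs can miss successive expansions. Unless the same humps recur, report diversity and structure instead, since a nonsignificant SSD test doesn't establish expansion.

Check divergent haplotypes for stop codons and double peaks too, because nuclear COI copies are common in crayfish.

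For the rerun, use at least 1,000 bootstraps and try the spatial expansion model, which suits subdivided populations. Avoid pooling differentiated drainages for dating, as that can inflate tau. A BEAST skyline on each pooled group is a useful check, though it may be similarly broad.

If the intervals stay wide, report them without ranking the streams. Much tighter dates will take many nuclear loci, such as ddRAD data.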